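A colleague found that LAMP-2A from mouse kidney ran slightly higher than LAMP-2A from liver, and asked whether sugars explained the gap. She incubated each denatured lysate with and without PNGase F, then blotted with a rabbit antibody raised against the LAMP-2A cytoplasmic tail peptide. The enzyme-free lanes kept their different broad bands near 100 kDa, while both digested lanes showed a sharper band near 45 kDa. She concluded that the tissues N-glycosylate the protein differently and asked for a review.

A hasty review would wrongly send her back to the bench because LAMP-2 can become undetectable after PNGase F. That concern belongs to the rat monoclonal GL2A7, which should be expected to leave a blank digested lane, possibly because its epitope depends on a glycan. Experience with that clone differs between labs, so anyone using it should check a digest against a mock.

Her antibody binds the cytoplasmic tail. The tail carries no N-glycans, so the enzyme leaves the epitope alone, and the ordinary review can proceed.

First, confirm the antibody's isoform specificity. LAMP-2 isoforms have different tails, so her claim should name LAMP-2A.

Second, calculate the expected product. A mature chain of about 390 residues, at 0.11 kDa per residue, comes to about 43 kDa. Remaining O-glycans can add a little, so her band is where it belongs.

Third, examine the mock reactions. They should have received the same denaturation, buffer and incubation as the digests. Both retained their broad bands, which argues against handling or proteases in the lysate as the source of the smaller product.

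Fourth, check the digestion. A sharp band at the predicted size already suggests that it went well. She can complete the routine controls by probing the same digests for LAMP-1 with C54H11, which recognizes the deglycosylated protein, and looking for a strong, shifted band.

Finally, compare the tissues, since this carries the conclusion. A substantial difference in polypeptide length would persist after the N-glycans were removed, whereas a difference in those glycans would vanish. Her bands differ before digestion and visibly converge afterward.

Her reading is right. She can report that N-glycosylation accounts for the different migration of kidney and liver LAMP-2A, and she has no reason to change antibodies.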